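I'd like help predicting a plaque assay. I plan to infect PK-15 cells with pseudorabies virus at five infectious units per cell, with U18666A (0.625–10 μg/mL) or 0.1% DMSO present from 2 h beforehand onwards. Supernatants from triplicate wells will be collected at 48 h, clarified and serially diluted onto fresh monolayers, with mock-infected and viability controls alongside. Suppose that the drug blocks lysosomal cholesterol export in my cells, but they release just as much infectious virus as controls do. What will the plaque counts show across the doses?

A plaque records a virion that remains infectious from its release until it reaches the indicator monolayer. At five infectious units per cell, about 99% of cells are infected at the outset, and most progeny should emerge within roughly the first day. Those particles then spend many hours in warm, drug-containing medium before collection. Some thermal decay will occur, but it should affect treated and control wells alike.

During that wait, U18666A could insert into the viral envelope, since it is a cationic amphiphile. The top dose is about 24 μM, however, and its familiar effects at such concentrations depend on accumulation in acidic compartments and binding to NPC1. A free virion has no acidic compartment to concentrate the drug, and any serum proteins and cell debris will compete for it. Direct damage would need to destroy roughly half the infectivity or more to stand out from ordinary titration scatter. That is possible in principle, but there is no particular reason to expect detergent-like action in this range.

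The drug also travels with the virus into the plaque assay, where it might inhibit infection of the fresh cells. Yet a productive pseudorabies infection typically needs dilution by roughly ten thousand to a million times to give countable plaques. Even the top dose then falls to 1 ng/mL or less, about 2 nM, and the inoculum is normally removed after adsorption. Carryover is therefore too small to matter in the wells actually counted.

Under the stated supposition, plaque counts should be essentially flat from 0.625 to 10 μg/mL and match the DMSO control, with only ordinary scatter and no dose-dependent trend. Plaque sizes should also be similar, and mock supernatants should give none. Cholesterol trapped in the producer cells' lysosomes will not register in this assay unless it changes the amount of infectious virus present at harvest.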